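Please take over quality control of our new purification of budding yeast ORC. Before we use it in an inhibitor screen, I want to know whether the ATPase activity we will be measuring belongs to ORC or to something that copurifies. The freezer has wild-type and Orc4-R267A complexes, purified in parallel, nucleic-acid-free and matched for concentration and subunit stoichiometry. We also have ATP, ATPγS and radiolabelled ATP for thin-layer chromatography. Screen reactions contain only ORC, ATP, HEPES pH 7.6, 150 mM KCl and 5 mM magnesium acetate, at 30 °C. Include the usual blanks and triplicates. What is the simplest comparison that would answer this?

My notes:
I need something that removes ORC's own hydrolysis while leaving any passenger enzyme alone. Orc4 R267 is the arginine finger for the Orc1 active site, which accounts for essentially all of the complex's measurable turnover. The alanine mutant should therefore be nearly silent, while a contaminant has no reason to respond to that substitution.

Could the mutation also change what comes through the purification? If it disrupted assembly, I might lose a bound ATPase or attract chaperones, and the comparison would be muddied. But this substitution leaves assembly and ATP binding intact, and our preparations were made in parallel with matching concentration and stoichiometry. A contaminant confined to the wild type is possible but unlikely enough that I won't build an experiment around it.

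DNA would matter too, because origin DNA suppresses ORC hydrolysis and stray nucleic acid could stimulate a contaminating helicase. Both preparations are free of it, though, and the screen adds none. The potassium chloride and magnesium acetate will influence every ATPase present, which is simply a reason to measure in the actual screen buffer. An enzyme that stays silent there is irrelevant to us.

ATPγS looks like a convenient negative control, but it competes at the nucleotide sites of many ATPases, including likely contaminants. Inhibition would say nothing about ownership, so it can stay in the freezer.

I'll run wild type against R267A at equal concentration, using the screen's buffer and ATP concentration at 30 °C, with radiolabelled tracer, no-enzyme blanks and triplicates. A short time course on thin-layer plates will give initial rates. If the mutant falls close to the blank while wild type is clearly above it, I'll attribute the activity to ORC and release the preparation. Substantial activity in the mutant would point to something copurifying, and I would hold the screen. I'm confident this single comparison is enough to make that decision.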